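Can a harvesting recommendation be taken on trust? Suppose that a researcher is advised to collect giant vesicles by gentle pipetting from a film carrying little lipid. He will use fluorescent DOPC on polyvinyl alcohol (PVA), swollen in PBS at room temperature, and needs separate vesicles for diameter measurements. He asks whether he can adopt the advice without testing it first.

He can, because his lipid, support, buffer and temperature are those for which the method is established. Under these conditions the film becomes covered with closely packed hemispheres that stay attached. Tapping, although adequate in low-salt Tris, detaches them in dense groups, and even brief bath sonication makes defects more common. Mild flow from a pipette yields free vesicles of about 10–100 µm with no visible damage. He has no need to compare these methods for himself.

His ordinary imaging should still include a look at the swollen film and a tally of single, clustered and defective vesicles after transfer, which shows how each batch has turned out. He also should not read the advice as saying that less lipid is always better. Going below the recommended amount may simply reduce his yield.

He should therefore coat a 22 mm circle of PVA evenly with 5 µl of 1 mg/ml lipid, dry and swell it as usual, and harvest by gently cycling 200 µl of PBS through a pipette tip held just above the film.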